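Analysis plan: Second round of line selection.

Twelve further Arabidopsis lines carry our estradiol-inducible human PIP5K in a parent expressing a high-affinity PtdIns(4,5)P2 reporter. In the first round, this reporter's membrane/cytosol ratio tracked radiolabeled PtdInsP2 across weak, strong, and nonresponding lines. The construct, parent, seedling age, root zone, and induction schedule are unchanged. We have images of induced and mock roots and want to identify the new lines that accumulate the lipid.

We will select from the images. Recruitment screens mislead when a sensor misses the kinase's product, as PH(PLC) can in Arabidopsis roots, and every line then needs a lipid assay. Our reporter, however, already follows measured PtdInsP2 under this same perturbation, so a negative image is informative.

For each root, we will calculate the background-corrected membrane/cytosol ratio, then divide each line's induced mean by its mock mean. Lines with parent-like baselines and reproducible increases beyond the parent's response will be retained, using the first-round calibration to set the cutoff.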